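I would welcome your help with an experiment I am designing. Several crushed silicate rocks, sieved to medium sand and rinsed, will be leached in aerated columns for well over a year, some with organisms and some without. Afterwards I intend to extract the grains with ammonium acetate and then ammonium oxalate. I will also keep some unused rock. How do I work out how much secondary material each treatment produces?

Most people would subtract the unused rock's yield. Yet crushed silicates, particularly glassy basalt, can release more to these reagents before leaching than after, possibly through loss of reactive fines, and the answer then comes out negative.

Run triplicate extractions and reagent blanks initially, a few months later and on completion. If yields decline, try first a comparison with replicated organism-free columns leached just as long. This measures relative effects, not mineral amounts. Both reagents also attack starting material, so present your results as acetate-extractable and oxalate-extractable pools.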